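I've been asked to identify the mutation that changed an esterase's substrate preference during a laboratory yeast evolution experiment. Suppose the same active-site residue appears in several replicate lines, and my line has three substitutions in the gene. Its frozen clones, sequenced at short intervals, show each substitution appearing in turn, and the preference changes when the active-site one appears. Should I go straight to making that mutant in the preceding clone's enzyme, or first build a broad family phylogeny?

I should go straight to the mutant. The sequenced freezer stocks already give me the order of the substitutions, so I only need to establish what this one does.

The repeated appearance of the residue did make me pause. When ancestors are inferred from living descendants, a recurrent residue can reproduce a functional shift and still drop off that branch once more homologs are included. That is known in plant salicylic acid methyltransferases, probably because sparse sampling makes separate gains look like one early event. If my ancestors were statistical estimates, I would check the placement against the whole family.

Mine are archived cells whose genes were read directly. Parallel gains in other lines cannot alter that record, and natural homologs would add nothing to it.

I'll introduce the substitution into the enzyme from the immediately preceding clone and assay it beside the unmodified enzyme and the next clone's version, using both substrates. If it reproduces the change, I'll report it as the cause of the shift in this line.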